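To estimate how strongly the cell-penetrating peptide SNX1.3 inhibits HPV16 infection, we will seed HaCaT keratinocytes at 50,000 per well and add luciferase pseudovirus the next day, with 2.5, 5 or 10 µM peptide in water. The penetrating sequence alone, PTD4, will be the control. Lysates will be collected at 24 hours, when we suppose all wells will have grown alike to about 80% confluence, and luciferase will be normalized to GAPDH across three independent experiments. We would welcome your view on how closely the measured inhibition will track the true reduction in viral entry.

I follow the reporter plasmid from the medium to the final number. It binds the cell inside its capsid, is endocytosed, travels with L2 to the Golgi region and reaches the nucleus during mitosis. Only then is luciferase made. Particles left outside, degraded or stranded in vesicles give no light, so the signal measures completed, productive entry.

The need for mitosis makes me ask whether the peptide could lower the signal by killing or arresting cells. GAPDH would correct for missing cells but not for missed divisions. However, to mimic strong inhibition, the peptide would have to prevent a large share of divisions. HaCaT cells double roughly once a day, so those wells would be visibly sparser. With all wells growing alike to 80% confluence, and still having room to divide, this can contribute little.

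Next the plasmid must be transcribed, and the enzyme translated and recovered. SNX1.3 would have to suppress one of those steps severely while sparing growth and GAPDH, which seems unlikely. PTD4 covers general effects of the penetrating sequence, including its positive charge, and the peptide is greatly diluted by washing and lysis before the enzyme is assayed.

Finally, 24 hours is fairly early for this slow virus, so delayed genomes count as missing. That could make a slowdown look somewhat more like a permanent block, but it is still a real reduction in delivery by that time.

I therefore expect the measured inhibition to track the true reduction in productive entry closely, within ordinary assay scatter, provided the readings are in the linear range. I would subtract the virus-free background and express luciferase per GAPDH relative to PTD4 at each concentration. I would report that as inhibition of infection at 24 hours, since it does not identify whether uptake or later trafficking is the step blocked.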